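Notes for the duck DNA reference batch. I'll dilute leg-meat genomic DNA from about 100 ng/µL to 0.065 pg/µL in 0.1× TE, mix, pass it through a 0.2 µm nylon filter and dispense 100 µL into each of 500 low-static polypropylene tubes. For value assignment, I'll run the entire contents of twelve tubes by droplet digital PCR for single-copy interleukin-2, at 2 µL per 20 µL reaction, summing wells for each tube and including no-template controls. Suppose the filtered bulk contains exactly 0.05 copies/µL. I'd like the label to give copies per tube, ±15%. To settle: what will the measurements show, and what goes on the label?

I'll start by counting molecules. At 0.05 copies/µL, a 100 µL tube holds five copies on average. The nylon filter could bind DNA, but the stated concentration is after filtration, so that loss is already accounted for.

Could dispensing make the tubes unequal? Pipetting error of roughly 1% is negligible, but random allocation of so few molecules is not. Even with perfect mixing, counts follow a Poisson distribution with a standard deviation of √5, about 2.2 copies or 45%. The proposed ±15% spans 4.25 to 5.75, so only tubes containing exactly five copies qualify, about 18% of the batch. Roughly 96% will contain one to nine copies, and about three of the 500 will be empty.

Next I'll consider the measurement. Each tube needs 50 wells, making 600 altogether. At 0.1 copy per well, at least 90% will be negative and most of the rest will have one positive droplet. Twelve tubes supply only about 60 molecules, so even their mean has a 95% uncertainty of roughly ±25%. Unread droplets and transfer losses will lower the raw totals, perhaps by a few tens of percent, while one false droplet per 50 wells would add 20%. I would need an analysed-volume correction and many blank wells.

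I expect tube totals scattered from about one to nine, averaging near five after correction, so I cannot label them five copies ±15%. An honest label would say, "Nominal mean 5 copies per 100 µL; individual contents Poisson-distributed, approximately 1–9 copies; occasional tubes contain none," with the measured mean and its uncertainty stated separately. For ±15% to cover 95% of tubes, I need at least 170 copies each from sampling alone, and preferably 500 to 1,000 to leave room for assignment uncertainty.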